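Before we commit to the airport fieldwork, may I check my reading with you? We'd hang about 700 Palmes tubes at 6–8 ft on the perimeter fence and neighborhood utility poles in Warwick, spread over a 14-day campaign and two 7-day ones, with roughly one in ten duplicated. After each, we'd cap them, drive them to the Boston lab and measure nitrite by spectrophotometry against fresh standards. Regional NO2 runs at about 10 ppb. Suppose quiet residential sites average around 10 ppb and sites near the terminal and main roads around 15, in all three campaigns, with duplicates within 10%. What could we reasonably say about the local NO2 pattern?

I picture an NO2 molecule entering the tube, diffusing up it within a few minutes and being trapped as nitrite on the coated mesh. It should stay there through capping and the short drive to Boston. Could others join it during handling? At roughly 1.2 mL of air per minute, a week at 10 ppb collects about 0.2 micrograms. Even an uncapped hour at 50 ppb would add only about 0.3 ppb to the weekly result. Contaminated reagent could add more, but it would raise both kinds of site alike and weigh half as much in the 14-day campaign. With residential readings matching the regional level throughout, a large background seems unlikely. I would carry capped field blanks to measure it.

I take more seriously what happens differently between sites. On an exposed fence, wind can shorten the molecule's diffusion path. Near traffic, NO can react with ozone inside the tube, where the UV that would split NO2 again is reduced. Duplicates would share both biases. Each might add roughly 10–20%, so they could exaggerate the contrast, but explaining it all would require a 50% excess over the residential tubes in every campaign. That is unlikely, especially as the chemical bias itself needs local NO emissions.

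So I would say that NO2 is consistently higher near the terminal and main roads, by roughly 5 ppb or 50% as measured by these tubes, while quiet neighborhoods sit near regional background. I would go ahead, placing a few tubes beside a continuous monitor to anchor the scale. The pattern describes the sampled weeks and does not by itself separate aircraft from road traffic.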